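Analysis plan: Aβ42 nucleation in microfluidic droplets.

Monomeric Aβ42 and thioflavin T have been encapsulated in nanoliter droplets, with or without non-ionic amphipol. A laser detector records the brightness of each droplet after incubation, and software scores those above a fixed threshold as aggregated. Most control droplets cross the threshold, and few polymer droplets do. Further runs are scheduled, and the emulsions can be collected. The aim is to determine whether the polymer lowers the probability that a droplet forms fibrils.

The threshold score will not be interpreted as nucleation until droplet contents have been examined by electron microscopy. Fibrils grown from monomer in amphipol can be plentiful yet barely fluorescent, so a droplet full of them may score as negative. Counting more droplets cannot remove that bias.

1. We will collect both emulsions at the same age, after controls have formed fibrils, and recover their aqueous phases identically. Samples at about 15 μM will be adsorbed to glow-discharged carbon grids for one minute and negatively stained with 0.75% uranyl formate. Several fields will be compared for fibril abundance and attached particles.

2. We will process polymer-only droplets too, because empty amphipols and trapped oligomers can both look like 5 nm spheres.

3. We will include a reference assembled in the other order, by forming oligomers in dodecyl phosphocholine, adding amphipol, and withdrawing detergent with adsorbent beads. It should be both dim and fibril-free. Matching its brightness will not establish that test droplets lack fibrils. We will image it after transfer, since staining can distort detergent-dependent oligomers.

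4. If dim test droplets yield abundant fibrils, we will conclude that the dye under-reports and will calculate no nucleation probability from it. If fibrils are absent, we will report support for suppression and characterize the soluble peptide by size exclusion chromatography and limited proteolysis.

5. As supplementary checks, we will centrifuge pooled contents and calculate the sedimented fraction as 1 − (supernatant concentration / total concentration), and test whether polymer dims preformed fibrils. Unchanged brightness will not rule out coating during growth.

6. Pending independent agreement, the outcome will be called reduced droplet fluorescence.

Blocking of dye sites by a polymer coat remains a hypothesis. The evidence for hidden fibrils is qualitative and confined to one peptide and polymer at pH 9, so these checks must establish what happens in droplets. Similar micrographs will not be taken to prove equal mass or kinetics.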